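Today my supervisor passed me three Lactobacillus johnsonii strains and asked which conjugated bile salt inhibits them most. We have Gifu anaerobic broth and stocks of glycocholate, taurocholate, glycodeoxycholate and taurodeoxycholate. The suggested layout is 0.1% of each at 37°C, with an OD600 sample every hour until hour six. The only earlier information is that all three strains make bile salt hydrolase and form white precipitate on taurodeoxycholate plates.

One concentration throughout looks tidy, but I could lose the glycodeoxycholate curves that way. In this broth, 0.1% can turn a culture solid little by little. Blanking would not rescue those readings, and plating would suffer from the same bad sampling. I will use 0.05% for that salt.

Should taurodeoxycholate come down too? Its core is the same, but it remains measurable at 0.1%, and precipitate after days on agar does not mean trouble during hours in broth. It stays at 0.1%, as do both cholate conjugates.

That leaves unequal doses, and my question is which salt is worst. I therefore need an extra set with all four near 1 mM.

I cannot treat 0.05% as guaranteed, given how little is known about the solidification. Tomorrow I will do a full-length practice run with sterile and inoculated tubes, checking hourly that they pour and pipette, and lowering any dose that fails.

My final plots will show 100 × treated OD600 / bile-free OD600, both blank-corrected, and I will label them relative turbidity.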